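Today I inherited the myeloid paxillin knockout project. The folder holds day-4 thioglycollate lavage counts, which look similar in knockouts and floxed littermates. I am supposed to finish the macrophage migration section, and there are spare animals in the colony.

Above all, I must make the cells leave. On day 4, I will randomize each genotype to intraperitoneal LPS (1.25 µg) or PBS, count lavage macrophages four hours later, and compare LPS/PBS ratios between genotypes. Provided control counts clearly fall, a higher knockout ratio suggests impaired exit. The folder's totals could hide that completely, since slower arrival might offset slower departure, although this mechanism remains unproven. Regardless of the counts, I will also test LPS-unexposed macrophages in transwells, with and without MCP-1, before writing "normal."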